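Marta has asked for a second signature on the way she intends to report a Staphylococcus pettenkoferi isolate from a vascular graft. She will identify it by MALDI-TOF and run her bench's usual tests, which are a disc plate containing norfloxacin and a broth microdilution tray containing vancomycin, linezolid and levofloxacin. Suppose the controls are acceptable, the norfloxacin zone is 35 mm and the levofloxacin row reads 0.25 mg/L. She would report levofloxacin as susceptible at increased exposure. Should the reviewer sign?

Yes, her reading is correct. Trouble arises with this species when a levofloxacin result is inferred from the norfloxacin disc alone. Resistant S. pettenkoferi isolates can clear the 17 mm screening cutoff, so a pass by itself does not exclude resistance.

Marta's routine tray, however, contains levofloxacin. Her category rests on a measured minimum inhibitory concentration of the very drug she is reporting. It makes no difference whether the screen's misses come from the species' unusually large zones or from norfloxacin being a poor detector of particular kinds of resistance, because neither affects a levofloxacin dilution series. The 35 mm zone is ordinary for the species, and her conclusion does not depend on it.

What remains is the usual comparison with the breakpoints. Resistance begins above 1 mg/L, while values above 0.001 up to 1 mg/L are susceptible at increased exposure. Her 0.25 mg/L falls within the latter range. The reviewer should sign, and Marta should release levofloxacin as susceptible at increased exposure, exactly as she proposes.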